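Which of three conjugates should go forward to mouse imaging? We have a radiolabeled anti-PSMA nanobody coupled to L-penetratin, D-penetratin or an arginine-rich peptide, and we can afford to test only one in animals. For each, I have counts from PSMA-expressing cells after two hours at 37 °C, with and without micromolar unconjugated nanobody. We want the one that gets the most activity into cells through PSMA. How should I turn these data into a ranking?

Before ranking anything, measure how far the blocker lowers each conjugate's binding to PSMA-negative cells. Plain nanobody can displace some receptor-independent binding of a peptide conjugate, so the candidate with the largest drop on positive cells may not be the best targeted. Incomplete competition errs in the opposite direction, which makes your present differences neither floors nor ceilings.

1. Test every conjugate on positive and negative cells, each with and without blocker. A knockout of your own line is best. Use the same cell amount, tracer and blocker concentrations, time and temperature. Each peptide needs its own controls, including the two stereoisomers, because their backgrounds can behave differently.
2. Put the labeled, unconjugated nanobody through those four conditions. It should be almost fully blocked on positive cells and scarcely bind negative ones.
3. Use a cold acid wash to separate surface from internalized activity, since you care about entry. Express each as percent of added activity per matched cell amount.
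4. For each compartment, calculate specific activity uptake as (unblocked − blocked) on positive cells minus (unblocked − blocked) on negative cells. For independent means, square the four standard errors, add them and take the square root. Divide the estimate by the unblocked positive value to obtain the specific fraction.
5. Check whether the blocked values agree between lines. If more remains on positive cells, competition may be incomplete or the backgrounds may differ. Titrate blocker on both and treat the result as approximate.
6. Rank by corrected internalized activity, with the specific fraction alongside. Treat differences within the uncertainty as unresolved.

Neither empty wells nor a plateau in the blocking curve can replace the negative cells. Without them, you can only rank "blockable" uptake.

The evidence for this effect is narrow, trace receptor on nominally negative cells could contribute, and the correction has not been validated. A confirmed knockout lets you check it yourself. If blocker changes nothing there, ordinary subtraction will do.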